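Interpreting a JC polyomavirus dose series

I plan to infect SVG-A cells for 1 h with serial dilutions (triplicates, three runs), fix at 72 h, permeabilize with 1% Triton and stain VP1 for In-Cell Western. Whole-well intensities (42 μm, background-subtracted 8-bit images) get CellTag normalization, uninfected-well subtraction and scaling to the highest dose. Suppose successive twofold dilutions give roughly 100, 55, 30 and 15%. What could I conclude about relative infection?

In-Cell Western was developed for adherent monolayers. It relies on cells staying attached, antibody reaching its target, and a cell stain representing the amount of material in each well. SVG-A cells suit these requirements. VP1 is abundant and largely nuclear, and 1% Triton after fixation provides access to it. JC polyomavirus also replicates slowly, so at 72 hours the signal mainly reflects the first round of infection, with little lysis or secondary spread to distort it.

The main concern is that a 42 μm scan sums fluorescence without resolving cells, so the signal combines the number of infected cells with the VP1 in each. To mislead seriously, VP1 per infected cell would have to change substantially across the dilutions. With a fixed infection window and harvest time, that is unlikely unless many cells receive multiple infectious particles. Residual inoculum would also scale with dose, but should be small beside newly made VP1 at ordinary doses.

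Background and saturation, including clipping in 8-bit images, could bend the curve. Strong saturation would crowd the upper doses together, while substantial leftover background would flatten the lower end. Here each dilution retains about 55%, 55% and 50% of the previous signal, close to the expected halving. The slight excess over 100, 50, 25 and 12.5% is compatible with mild saturation of susceptible cells or ordinary measurement error, leaving little room for either artefact to dominate.

The series supports the conclusion that relative infection, measured as VP1 per unit of cell stain, falls nearly in proportion to inoculum over this eightfold range. The dilutions give about 55, 30 and 15% of the infection at the top dose. The value of 100% is only the reference, and an absolute percentage of infected cells would require counting VP1-positive nuclei.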